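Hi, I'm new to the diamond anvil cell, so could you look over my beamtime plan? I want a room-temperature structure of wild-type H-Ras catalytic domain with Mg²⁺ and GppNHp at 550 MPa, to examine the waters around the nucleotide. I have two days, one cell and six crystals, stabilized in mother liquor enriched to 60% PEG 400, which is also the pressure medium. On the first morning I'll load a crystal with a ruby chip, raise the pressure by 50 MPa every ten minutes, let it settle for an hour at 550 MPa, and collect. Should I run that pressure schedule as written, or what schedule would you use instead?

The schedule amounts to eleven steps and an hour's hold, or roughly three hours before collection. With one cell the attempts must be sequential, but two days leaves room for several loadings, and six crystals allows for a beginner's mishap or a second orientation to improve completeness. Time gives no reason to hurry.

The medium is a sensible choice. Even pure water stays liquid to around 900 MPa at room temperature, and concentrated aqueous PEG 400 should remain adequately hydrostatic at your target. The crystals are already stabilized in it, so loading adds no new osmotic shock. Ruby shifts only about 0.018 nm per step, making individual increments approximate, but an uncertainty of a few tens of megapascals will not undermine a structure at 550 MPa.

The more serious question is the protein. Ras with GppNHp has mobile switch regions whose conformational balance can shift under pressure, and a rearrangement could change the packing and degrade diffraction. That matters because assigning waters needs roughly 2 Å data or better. As pressure begins to favour a new conformation, each molecule that switches pushes against neighbours still in the old one. Sharp diffraction needs them to agree, and although pressure crosses the crystal almost instantly, that collective adjustment could take much longer. Is ten minutes a step enough? Nothing about the medium guarantees it, and brief exposures during the ramp of a spare crystal would reveal any collapse.

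Reasoning stops short of the remedy, which had to be found by trial. With Ras crystals, an unbroken climb through about 300 MPa generally wipes out diffraction, while a night spent around 200 MPa lets them give good data well above the transition. The mechanism is unproven, and there is little to show that this is the best holding pressure or duration. With one cell and one night, it is the sensible use of your time.

Do not run the ramp straight through, as you would probably lose diffraction. Raise the pressure to about 200 MPa on the first day and hold overnight. Next morning, check the ruby for drift, step up to 550 MPa, settle for an hour and collect.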